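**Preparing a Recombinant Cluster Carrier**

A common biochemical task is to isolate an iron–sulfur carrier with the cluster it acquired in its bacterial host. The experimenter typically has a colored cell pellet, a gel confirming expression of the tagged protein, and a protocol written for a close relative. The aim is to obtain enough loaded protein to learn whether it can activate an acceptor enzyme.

Excluding oxygen does not guarantee success. His-tagged mouse ISCA1 can precipitate anaerobically yet remain soluble and nearly fully loaded in air, while its paralog ISCA2 purifies well anaerobically. Laboratories report mixed outcomes, so test each construct.

Purify half a pellet in each atmosphere, using identical buffers. Examine the UV-visible spectra first, because oxygen can change a cluster's type or binding site while it stays bound. If they differ, work anaerobically. If they agree, select whichever recovers more soluble, loaded protein. If only air succeeds, verify the cluster type by whole-cell Mössbauer spectroscopy. Transfer assays remain anaerobic regardless.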